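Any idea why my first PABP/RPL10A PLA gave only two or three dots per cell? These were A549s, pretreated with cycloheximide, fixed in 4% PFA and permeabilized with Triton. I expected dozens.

My best bet is that one antibody binds poorly in fixed cells, most likely the RPL10A one. Many ribosomal protein antibodies work on blots but struggle to reach their epitopes in assembled, crosslinked ribosomes. Two or three dots is around background, and with two such abundant proteins I'd also expect dozens. A short cycloheximide pulse, such as 100 µg/mL for 15 minutes, is unlikely to explain it.

Start with ordinary immunofluorescence for each antibody, using the same fixation and dilutions. Both should stain the cytoplasm strongly. If RPL10A is faint or mainly nucleolar, try a higher concentration overnight at 4°C, limit PFA to 10 minutes, and permeabilize with 0.2 to 0.5% Triton for 10 minutes. Also try cold methanol for 10 minutes after PFA, which can expose ribosomal epitopes. Check that your PABP antibody recognizes cytoplasmic PABPC1 rather than nuclear PABPN1.

If both stain well, suspect the PLA steps, especially on a first run. Confirm that the primaries come from different species and match one PLUS and one MINUS probe. Thaw the ligation buffer completely, add enzymes just before use, drain off wash buffer without letting cells dry, and keep the 37°C incubations humid. With Duolink, use Wash Buffer A until amplification is finished and B only afterward. A known positive pair, or one primary detected with both PLUS and MINUS probes against its species, tests all this in one well. Run single-primary negatives beside it.

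Imaging can also cost you dots. A single confocal plane misses many, so take a z-stack through the whole cell with a 40x or 63x oil objective, within a day or two of mounting.

If staining and the positive control are good but this pair stays weak, the epitopes may be poorly placed, since PABP sits on the poly(A) tail rather than directly on the large subunit. Switch to an antibody against a small subunit protein such as RPS6, and use PABP with eIF4G as a biological positive. I'd drop the cycloheximide too, as direct fixation is enough. Long, strong treatment, such as 200 µg/mL for an hour, can reduce the signal for proteins whose ribosome association needs active translation. PABP may not behave that way, but if your treatment was similar, compare treated and untreated wells.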